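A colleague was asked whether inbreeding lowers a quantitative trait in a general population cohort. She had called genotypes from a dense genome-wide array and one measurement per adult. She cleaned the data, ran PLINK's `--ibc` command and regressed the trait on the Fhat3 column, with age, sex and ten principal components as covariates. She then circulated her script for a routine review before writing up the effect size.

The covariates are sensible, but the predictor should be replaced with F_ROH, the share of the genome in long runs of homozygosity. Fhat3, also called F_UNI, follows common SNPs, whereas the recessive alleles behind inbreeding depression seem to be mainly rare. Long runs are inherited twice from one ancestor, making the rare alleles inside them homozygous too. Chance homozygosity elsewhere mostly dilutes the signal.

Her slope is therefore likely to be about var(F_ROH)/var(F_UNI) times the F_ROH slope. If Fhat3 has double the variance, she would report about half the effect. Outbred cohorts suffer most, and recruiting more people will not remove the bias.

She should return to the unpruned autosomal calls, keep SNPs with minor allele frequency of at least 5%, and use `--homozyg` with a minimum of 1,500 kb and 50 SNPs per run. Each person's total kilobases divided by 3,000,000 then replaces Fhat3 in her regression.

Not every group finds this advantage, and F_UNI may do better when causal variants are common. She should also enter both predictors together and check that F_ROH dominates.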